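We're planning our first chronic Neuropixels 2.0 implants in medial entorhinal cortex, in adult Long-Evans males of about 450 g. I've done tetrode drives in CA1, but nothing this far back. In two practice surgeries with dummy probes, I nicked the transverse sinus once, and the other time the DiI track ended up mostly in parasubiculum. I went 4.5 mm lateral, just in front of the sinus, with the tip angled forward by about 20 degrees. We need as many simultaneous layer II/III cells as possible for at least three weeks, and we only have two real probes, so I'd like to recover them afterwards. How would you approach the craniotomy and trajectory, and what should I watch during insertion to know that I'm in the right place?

I'd move slightly lateral, to about 4.6 to 4.8 mm, enter 0.2 to 0.3 mm ahead of the sinus, and angle the tip forward by about 25 degrees. Parasubiculum borders MEC medially and dorsally, so check your DiI sections: a medial miss needs a lateral move, while a track hugging the back of the brain needs more angle or a more anterior entry. With four shanks spread mediolaterally, they span 750 microns, so keep the innermost at about 4.5 mm or beyond. Confirm this in another dummy surgery or two before risking a real probe.

Level the skull carefully and thin a window about 2 to 3 mm wide until the sinus shows through wet bone. Open it from the front, lifting the posterior bone last, and slit the dura away from the sinus. Have saline-soaked gelatin sponge ready, and treat bleeding with gentle pressure rather than cautery. Fit the anchor screws and ground beforehand.

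Coat the shanks with DiI and lower at about 2 to 5 microns per second to roughly 5 to 6 mm, watching under the microscope. Stop and back off at any bowing, which at depth usually means you've reached the dura behind or below MEC.

Record as you descend. You want a long stretch of dense units, with theta and theta-modulated firing if anesthesia is light enough. Theta reverses phase around layers I and II, and units dropping out at the tip suggest layer I. Isoflurane suppresses these signs and parasubiculum also has theta and grid cells, so only histology settles it. Once the rat has recovered, survey the banks during foraging and select the richest sites.

For recovery, use a published retrievable holder such as the Apollo implant or an R2Drive, cementing only the base. Cover the craniotomy with soft silicone gel, keep cement off the shanks, and add a sturdy shield. Record early, since yield often declines over weeks. Finally, withdraw along the exact insertion axis, soak in 1% Tergazyme, and rinse in deionized water.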